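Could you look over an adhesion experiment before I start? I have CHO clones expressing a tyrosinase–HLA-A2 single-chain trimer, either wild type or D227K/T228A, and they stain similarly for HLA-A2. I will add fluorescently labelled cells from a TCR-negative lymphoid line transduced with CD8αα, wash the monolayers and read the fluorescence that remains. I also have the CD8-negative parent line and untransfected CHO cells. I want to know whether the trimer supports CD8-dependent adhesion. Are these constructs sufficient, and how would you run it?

Your constructs are sufficient, and the standard comparison with the CD8-binding knockout is the right one.

You would need another mutant if the responding cells had a cognate TCR and you wanted to remove recognition while keeping CD8 binding. I would then suggest V152E, validated against that receptor because its track record is short. The better-known K66A can leave enough recognition to trigger T cells and can reduce surface display even of a tethered complex. D227K/T228A would be wrong for that job too, because it leaves the TCR-facing surface intact. Your lymphoid cells have no TCR, however, so there is no recognition to remove. Proceed as follows.

1. Seed wild-type, D227K/T228A and untransfected CHO cells in replicate wells so that they reach confluence together. Spread the conditions across the plate, since washing is rarely uniform.
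2. On the assay day, stain spare cells for HLA-A2 and confirm CD8 on the transduced line. The interaction is weak, so both molecules should be abundant.
3. Label the CD8-positive and parent cells identically, and add equal numbers to separate wells of each monolayer.
4. Allow the same contact time in every well, starting with about an hour at 37 °C. Read the input fluorescence, wash gently and read again. Check that the monolayers are still intact.
5. Subtract the monolayer-only blank from both readings, then divide the remaining signal by the input to obtain the fraction bound.
6. Repeat on separate days, and compare wild type with knockout within each day.

CD8-dependent adhesion should appear as extra binding of CD8-positive cells to wild type, falling towards the untransfected level with D227K/T228A. The parent line should show no such preference. If you see that pattern, you can attribute it to CD8 binding without further cloning.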